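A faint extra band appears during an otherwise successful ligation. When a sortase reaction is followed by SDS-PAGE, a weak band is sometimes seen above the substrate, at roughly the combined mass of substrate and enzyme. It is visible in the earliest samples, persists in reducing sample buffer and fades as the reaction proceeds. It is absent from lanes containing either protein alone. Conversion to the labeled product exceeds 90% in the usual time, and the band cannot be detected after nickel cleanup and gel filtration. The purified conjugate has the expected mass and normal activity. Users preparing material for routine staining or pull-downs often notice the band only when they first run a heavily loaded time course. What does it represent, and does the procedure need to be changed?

The band is almost certainly the acyl-enzyme intermediate, a normal part of the reaction, and the procedure does not need to be changed.

Sortase cuts its recognition motif between threonine and glycine and holds the substrate through a thioester bond to its active-site cysteine. The glycine nucleophile then attacks that bond, releasing labeled product and free enzyme. Adding SDS traps any molecules caught between these steps, which accounts for the observations:

- The band runs near the combined mass and needs both proteins because it contains one copy of each, less the released tag.
- It survives ordinary reducing sample buffer because the linkage is not a disulfide.
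- It appears early and fades as the starting substrate is consumed.
- It is faint because excess nucleophile resolves the intermediate quickly, so it takes a heavily loaded gel to see it.

With conversion above 90%, the expected mass, normal activity and no trace of the band after purification, the conjugate is ready for staining or pull-downs. No further identification is needed. The existing nickel and gel filtration steps are worth keeping, since they remove both free label and sortase, which could otherwise slowly cleave the product during storage.

The band would only deserve attention if a future reaction showed it persisting alongside poor conversion. The first remedy then would be fresh glycine nucleophile at a higher concentration, typically 0.5 to 2 mM.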